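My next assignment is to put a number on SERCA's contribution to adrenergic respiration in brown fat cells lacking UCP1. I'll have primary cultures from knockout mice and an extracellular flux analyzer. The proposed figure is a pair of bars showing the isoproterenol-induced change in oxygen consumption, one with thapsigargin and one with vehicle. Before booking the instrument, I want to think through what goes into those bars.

Each bar is a difference, and it can shrink from either end. In these cells thapsigargin moves the bottom: resting respiration climbs and the stimulated peak doesn't fall. The proposed figure would display that as inhibition. My priority is therefore to capture the baseline before the drug touches the cells.

I'll use 25 mM glucose and 2% fatty acid-free albumin, with all groups on one plate. After resting readings, I'll inject 5 μM thapsigargin or vehicle, measure for an hour, and add 100 nM isoproterenol. The baseline rise is established for that recipe, and I can't assume it for another.

I'll plot peak minus the original baseline beside peak minus the baseline after drug. If the baseline stays level, either will do. If the peak drops, I must rule out toxicity and confirm dependence independently. If the baseline climbs and the peak holds, both belong in the figure. Parallel FCCP wells will tell me whether that peak is just the most the cells can manage.

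Then I need two tests without thapsigargin. One set of cells gets Atp2a2 knockdown for 72 hours, with a check that SERCA2 expression falls. Another gets 20 μM BAPTA-AM for an hour, with a check that intracellular calcium is buffered.

Is this certain to give me the answer? No. The two subtractions do distinguish a higher baseline from a lower peak, but they can't divide the peak between drug and agonist. Thapsigargin might supply extra respiration while taking away SERCA's part. Another isoform could also cover for SERCA2, which is why I need chelation alongside knockdown. Together they can argue against a large contribution without proving it zero.

I expect little change from knockdown and none detectable from chelation. I'll book all three experiments, and if the response survives both verified treatments, I'll report that SERCA is not a major driver.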